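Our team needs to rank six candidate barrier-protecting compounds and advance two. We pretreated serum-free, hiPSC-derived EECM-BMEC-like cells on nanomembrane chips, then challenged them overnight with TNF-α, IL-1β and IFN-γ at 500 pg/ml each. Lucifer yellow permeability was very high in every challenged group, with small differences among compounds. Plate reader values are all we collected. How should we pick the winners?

Hold off on ranking, because those differences may reflect how much membrane was left bare. This cocktail can remove these cells at 50 to 100 pg/ml each, far below your challenge. About 25 pg/ml already disrupts most barriers, while 10 pg/ml mainly activates. Evidence is limited to one line and platform, so first run 0, 1, 10, 25, 50 and 100 pg/ml, checking whole-membrane coverage live before adding dye. Rescreen at a dose giving leakage without noticeable cell loss, probably around 25 pg/ml. Then rank permeability against challenged vehicle controls, reporting any unmeasurable chips.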